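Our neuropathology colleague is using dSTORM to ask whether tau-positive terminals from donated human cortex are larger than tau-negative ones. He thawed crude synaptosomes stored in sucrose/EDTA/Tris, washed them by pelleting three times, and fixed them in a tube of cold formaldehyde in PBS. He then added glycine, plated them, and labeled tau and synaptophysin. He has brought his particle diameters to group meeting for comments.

The terminals were still floating when they met formaldehyde. That clumps human synaptosomes, and brief, cold, quenched treatment is no safeguard. A clump is both larger and likelier to contain tau, so it could manufacture his correlation. Repeated pelleting adds aggregates even without fixative.

He should switch to the crosslinker EGS. Transfer another aliquot promptly into ice-cold PBS with minimal pelleting, removing the Tris because it consumes EGS. After one passage through a 27-gauge needle, add fresh 100 mM EGS in dry DMSO to 2.5 mM. Allow 10 minutes, then stop the reaction with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. An hour on positively charged polylysine glass captures the negative particles without centrifugation or chemical attachment.

The support for this is qualitative and comes from mice, so he should confirm that brightfield sizes match unfixed material plated equally densely. That comparison misses existing aggregates. Before interpreting tau, he should also costain the largely exclusive markers VGLUT1 and VGAT and treat double positives as suspected aggregates.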